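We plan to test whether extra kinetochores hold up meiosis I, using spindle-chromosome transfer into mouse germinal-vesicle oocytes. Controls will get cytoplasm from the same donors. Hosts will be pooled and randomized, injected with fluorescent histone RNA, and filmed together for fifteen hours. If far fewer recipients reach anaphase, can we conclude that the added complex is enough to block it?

Variable oocyte quality is the usual objection, and randomizing deals with it. However, you only ever test the transfer in the presence of your detection method, and something applied to both arms can still alter the difference between them. In protein pull-downs, an inhibitor added to preserve the bait can weaken the very stimulus-induced binding being sought, for reasons not established.

For you, that ever-present ingredient is imaging, and the error would probably run the other way. Immature oocytes with extra chromosomes may be more susceptible to it, so you could mistake observation stress for a kinetochore signal.

To claim that the complex is enough, show the block without filming. Keep half of each group in the incubator, matched for injection, fusion and medium. Score polar bodies in all four groups at fifteen hours and verify segregation by spreads. Sluggish filmed controls would strengthen the suspicion, though normal ones wouldn't remove it. Base your claim on the deficit in the unfilmed pair.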